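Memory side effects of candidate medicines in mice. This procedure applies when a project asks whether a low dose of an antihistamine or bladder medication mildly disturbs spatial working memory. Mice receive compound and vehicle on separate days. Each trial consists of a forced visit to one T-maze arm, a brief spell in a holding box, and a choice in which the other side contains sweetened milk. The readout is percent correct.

Always schedule a rotated version alongside the stationary one. A mildly impaired animal may succeed by recognizing the arm it just entered, making the compound look harmless. Swabbing reduces scent but leaves visible and tactile differences.

1. Mount a four-armed, symmetrical maze on a turntable and put bold landmarks on the walls. The fourth arm lets the start keep its place in the room.
2. Teach ordinary alternation for roughly twelve eight-trial sessions. Add four or more undosed sessions with rotation, so that testing does not measure surprise.
3. Shut the north arm and send the mouse from south to a rewarded east or west sample. This sets the location to remember.
4. Remove the mouse and give the maze a quarter or half turn, clockwise or counterclockwise. This is the essential step, because it makes all cues on the apparatus unreliable.
5. Balance turn size, direction and sample side, with at most two alike in succession. Constant half turns would teach mice to revisit the same physical arm.
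6. Shut the arm now at north, open both goals, and release from south. Bait and score only the side of the room opposite the sample, so that success depends on location.
7. Hold the gap near 10 seconds and handle mice identically in both versions. Otherwise rotation is confounded with delay.
8. Counterbalance treatment and version order to separate drug effects from practice. Check baseline accuracy, and compare running times to catch sedation.
9. Estimate the drug effect in each version, and test drug by version before saying they differ. Use Bayes factors, since a nonsignificant result may be inconclusive.

This approach rests on limited circuit-silencing work in rats, so first confirm that undosed mice score well above 50% with rotation. Heading cues remain usable and the task may just be harder, so do not attribute a deficit specifically to landmark memory.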